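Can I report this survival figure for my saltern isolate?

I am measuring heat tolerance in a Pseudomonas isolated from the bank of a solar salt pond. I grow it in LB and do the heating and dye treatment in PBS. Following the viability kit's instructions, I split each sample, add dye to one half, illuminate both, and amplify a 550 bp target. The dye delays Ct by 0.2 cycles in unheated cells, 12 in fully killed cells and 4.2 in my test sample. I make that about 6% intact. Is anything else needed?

Best answer: Your calculation is right, and you can keep the kit protocol.

Dyes such as propidium monoazide do run into trouble with organisms like Halobacterium, which are handled in roughly 4 M NaCl. That much salt weakens the dye, and their protein S-layer seems to restrict its entry, so dead cells get counted as survivors. Those cells need a buffer with 2 M NaCl and 15% sucrose, EDTA to disaggregate the S-layer, and a long amplicon.

Your bacterium meets the dye in PBS, which contains only about 0.14 M NaCl. Your killed control also shows that the dye reaches its DNA, since twelve cycles corresponds to a background of roughly 0.02%. Adding EDTA would solve nothing and could damage live Pseudomonas.

Subtract the live shift from the sample shift as usual. With efficient amplification, the intact fraction is 2^−(4.2 − 0.2) = 1/16, or about 6%, which is far above that background. Give the spread across independent cultures, and call the result "membrane-intact", because a dead cell with a sealed membrane also excludes the dye.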